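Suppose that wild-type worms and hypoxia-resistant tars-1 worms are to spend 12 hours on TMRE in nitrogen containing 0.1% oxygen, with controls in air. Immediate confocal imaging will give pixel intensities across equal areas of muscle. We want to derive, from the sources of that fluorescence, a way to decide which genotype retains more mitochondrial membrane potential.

Summing every pixel treats all dye as reporting potential, which is not established here. After severe hypoxia, total T = M + P, where M comes from ordinary mitochondria and P from puncta, nearly all coinciding with mitochondrial protein aggregates. Wild type has more puncta than tars-1. Between genotypes, ΔT = ΔM + ΔP. Since P may or may not reflect potential, neither ΔT nor ΔM is automatically right. Count puncta blind and calculate both with identical settings. If the conclusions differ, collapse M with FCCP in hypoxic animals. Persisting P supports using ΔM. Vanishing P may be real signal, so report both and leave the question open.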